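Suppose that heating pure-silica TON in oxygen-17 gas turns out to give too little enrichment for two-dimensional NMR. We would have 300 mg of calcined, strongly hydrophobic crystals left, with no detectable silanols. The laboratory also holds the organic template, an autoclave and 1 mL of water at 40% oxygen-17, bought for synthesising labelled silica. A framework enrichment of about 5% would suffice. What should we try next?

Blocked channels are the obvious suspect, but calcination has already removed the template.

The more useful thing to examine is the temptation to rule out a reagent because the solid takes up so little of it. Uptake tells us how much is inside at one moment. A small population of molecules, continually replaced and able to cut and rejoin bonds, can in time deliver a great many atoms.

The enriched water could act in this way on the existing crystals. If we dismissed it because it cannot fill the channels, we might spend weeks, and all of our isotope, on a needless synthesis.

Hydrophobic pure-silica zeolites, even those without detectable silanols, can replace about 10–50% of their oxygen during a week of stirring in water at room temperature. TON is not among the established cases, so begin with a trial. Stir 50 mg in 0.5 mL of the enriched water in a sealed vial for seven days, recover the liquid and dry the powder at 80 °C. If TON behaves like its relatives, it should reach roughly 4–20% enrichment. Measure this from short-flip-angle intensity per milligram against a known standard, and use triple-quantum MAS to confirm that the label is in Si–O–Si sites. Check for damage separately by silicon-29 NMR and diffraction. If stirring proves too harsh, try shaking, which in CHA is gentler but gives about half the exchange.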